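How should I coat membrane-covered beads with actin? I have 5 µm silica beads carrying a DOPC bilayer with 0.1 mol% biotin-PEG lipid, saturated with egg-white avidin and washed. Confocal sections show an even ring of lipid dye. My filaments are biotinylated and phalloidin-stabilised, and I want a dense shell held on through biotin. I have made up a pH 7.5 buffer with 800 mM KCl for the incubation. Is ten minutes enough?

The usual approach is to add salt to suppress sticking and trust biotin to do the rest, but that could leave your beads nearly bare. Biotin binds only after a filament reaches the pocket. Positively charged avidin draws negatively charged actin in, and your buffer screens that attraction.

Incubate at 50 mM KCl instead. Add filaments at roughly 10–100 nM actin with a cut tip, allow ten minutes, and repeat until the actin ring stops brightening. Wash gently in the same buffer. If you need high salt, coat the beads with neutravidin, which captures filaments at either 50 mM or 1 M.

A bright shell does not establish that biotin is holding it. Treat a second tube identically, but block its avidin with free biotin before adding actin. If those beads keep many filaments, change to neutravidin. Check also that the shell survives in your imaging buffer.

This advice comes from mostly qualitative imaging of flat bilayers, so compare blocked and unblocked beads at a few KCl concentrations before preparing a large batch.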